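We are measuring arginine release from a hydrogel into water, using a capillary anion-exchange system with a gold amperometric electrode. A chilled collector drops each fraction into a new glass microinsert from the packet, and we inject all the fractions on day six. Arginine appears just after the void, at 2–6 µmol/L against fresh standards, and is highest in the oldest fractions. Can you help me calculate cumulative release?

First test the inserts. Unwashed glass can add a peak beneath barely retained arginine, reaching perhaps a few µmol/L within a week. Your oldest fractions would gain most, mimicking early release, and fresh standards cannot cancel this.

The size is poorly established, so inject water held in identical inserts, at your fraction volume, both fresh and after six chilled days. Convert the peak to apparent arginine, b. At true concentration C, bias is about 100 × b/C percent. Unless C exceeds 20b, collect again in polypropylene before summing concentration times volume.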